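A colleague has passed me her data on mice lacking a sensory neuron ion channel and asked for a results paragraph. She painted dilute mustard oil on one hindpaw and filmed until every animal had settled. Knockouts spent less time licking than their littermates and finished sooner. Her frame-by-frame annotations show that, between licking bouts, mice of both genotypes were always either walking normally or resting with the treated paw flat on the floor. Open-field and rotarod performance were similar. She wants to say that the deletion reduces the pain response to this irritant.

Between bouts, the treated paw was either flat on the floor or being used for ordinary walking. That tells me what the knockouts did with the time they did not spend licking.

I distrust a fall in licking when a more vigorous behavior could have taken over. With a hindpaw clip, for instance, a sensitized mouse may shake so much that it licks less, then lick for minutes once the clip is removed. In that situation I would need shaking time and licking after removal as main outcomes before I could say which way pain had moved.

These annotations leave no room for that explanation. Every frame is accounted for, and none contains shaking or escape. The films cover the whole response, and the knockouts finished earlier, so no late licking was missed. Their motor results give me no reason to think they were unable to lick.

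I will compare total licking seconds between genotypes in the usual way, with each mouse as one observation, and write that the deletion reduces the pain response to mustard oil.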